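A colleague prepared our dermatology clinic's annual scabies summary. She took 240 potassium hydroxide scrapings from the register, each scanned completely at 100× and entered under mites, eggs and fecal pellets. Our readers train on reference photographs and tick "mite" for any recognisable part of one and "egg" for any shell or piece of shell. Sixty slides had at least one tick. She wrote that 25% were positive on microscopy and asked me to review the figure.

What matters here is the rule for ticking the boxes: part of a mite counts as a mite, and a piece of shell counts as an egg.

A register with three columns can undercount scabies when readers reserve those columns for whole mites, unbroken eggs and pellets. The blade cuts mites apart and hatching leaves split shells, so some slides carry only remnants, which may be passed over as debris even during a complete scan. Had that been our practice, I would have asked for retained slides to be reread with separate categories for mite and shell fragments, or for the figure to be labelled a lower bound.

In this clinic, however, a slide bearing only a leg or half a shell is already among the sixty. Extra columns would describe those positives in more detail without adding to them.

Her calculation therefore stands: 60 divided by 240 is 25%. She should submit it with the scoring rule and the usual reminder that a negative scraping does not exclude scabies.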